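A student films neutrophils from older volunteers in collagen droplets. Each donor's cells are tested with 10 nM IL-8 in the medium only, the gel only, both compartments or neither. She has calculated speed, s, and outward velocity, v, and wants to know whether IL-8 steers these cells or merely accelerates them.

1. Why not subtract v(both) to isolate steering?

Equal additions may leave a weak outward gradient, possibly because collagen adsorbs IL-8. Subtraction would then discard real chemotaxis. Evidence for this drift is limited, so she should measure and report v(both) separately.

2. How should she judge direction?

She should calculate v(medium only) − v(neither), with a confidence interval across donors, checking that v(neither) is near zero and v(gel only) is negative.

3. What does IL-8 in both compartments tell her?

It reveals the gain in speed, or chemokinesis, calculated as s(both) − s(neither).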